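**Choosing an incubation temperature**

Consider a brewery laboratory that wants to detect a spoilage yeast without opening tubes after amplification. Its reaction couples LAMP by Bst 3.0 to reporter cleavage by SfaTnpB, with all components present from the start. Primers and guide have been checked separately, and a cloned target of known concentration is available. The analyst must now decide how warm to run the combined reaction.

A coupled reaction needs only enough amplicon to activate its nuclease, which then cleaves reporters repeatedly. This amount can be below the visibility limit of a gel. The best temperature may therefore lie beneath both the customary LAMP range and the roughly 55 °C that SfaTnpB withstands alone.

Treat that figure as an upper bound. Incubate complete reactions containing about 1,000 copies at two-degree intervals from 54 down to 42 °C, and score reporter signal against template-free partners. Scoring DNA yield would favour excessive heat.

Next, measure cleavage triggered by a constant amount of heat-inactivated amplicon, adding primers and polymerase separately and together. Reduce any inhibitory component. With this mix, repeat the cooler temperatures on serial dilutions, selecting the one that reproducibly detects the fewest copies in a set time with negative controls.

Approximately 48 °C for 40 minutes is a provisional expectation, specific to this enzyme pair. Settings below 46 °C are exploratory. Because cooling may encourage mispriming, validate against qPCR using beer extracts and related brewing yeasts.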